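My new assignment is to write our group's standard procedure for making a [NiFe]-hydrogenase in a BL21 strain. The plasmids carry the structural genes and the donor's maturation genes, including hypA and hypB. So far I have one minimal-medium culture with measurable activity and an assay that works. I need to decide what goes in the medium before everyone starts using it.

I should titrate nickel in triplicate (0, 0.3, 1, 5, 25, 100 and 500 µM), track growth, and take the least that maximizes specific activity. Copying a recipe could cost activity, since published optima conflict without explanation.

Autoinduced in M9, Cupriavidus necator soluble hydrogenase manages on 1 µM, permease or not, while 25–100 µM adds nothing or hurts. For that enzyme, dosing heavily rescues missing HypA/HypB incompletely and does not substitute for a permease. Yet the IPTG-induced regulatory enzyme can profit from 100 µM even alongside a permease. Only my own curve will show how ours behaves.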